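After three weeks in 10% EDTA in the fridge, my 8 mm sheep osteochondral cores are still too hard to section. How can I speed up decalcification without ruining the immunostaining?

Take them out of the fridge, because cold is probably the main brake. Provided they were thoroughly fixed, EDTA at room temperature with constant stirring is considerably faster and preserves most antigens. Use at least 20 volumes at pH 7.2 to 7.4, suspend the cores in cassettes, and change the solution every day or two. Check the pH, since chelation slows as it falls.

Reduce the thickness too. Trim the bone to 2 to 3 mm below the cartilage and, if your analysis allows, halve the cores lengthwise with a fine, wet saw. Expect roughly another one to three weeks, as sheep subchondral bone is dense.

If that is too slow, use 37°C, trying a spare core first with your most sensitive antibody and safranin O, since warmth can cost some antigenicity and proteoglycan. The fallback is 5 to 10% formic acid, which usually finishes within days but needs validating for each antibody. Avoid hydrochloric and nitric acid products.

An X-ray is the best endpoint check. Otherwise, a needle should pass through the center of a spare core without grittiness. Wash for several hours before processing, because residual EDTA precipitates in alcohol. If an embedded block still catches the blade, soak its exposed face in EDTA for an hour or two, rinse, chill on wet ice and collect the first sections.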